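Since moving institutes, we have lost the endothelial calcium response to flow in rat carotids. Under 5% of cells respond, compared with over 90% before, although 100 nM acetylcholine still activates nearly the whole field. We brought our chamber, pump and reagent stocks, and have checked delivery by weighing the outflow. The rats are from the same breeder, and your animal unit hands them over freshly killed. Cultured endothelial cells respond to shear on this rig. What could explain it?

I would first ask the animal unit exactly how they kill the rats. A switch to pentobarbital, or to another brand of it, is my leading suspect. Pentoject can almost abolish the carotid flow response despite washing, whereas Euthatal appears to spare it. Flow seems to make the endothelium release its own acetylcholine, so adding acetylcholine bypasses that step and the tissue looks healthy. Your cultured cells never meet the drug.

Get the brand, batch, dose, route and time from death to handover. Other products are uncertain, so compare three or four rats killed with CO2, if approved here, with the same number killed the current way, on the same days. If the response returns, specify CO2 for future animals, with death confirmed by a method that spares the neck.

If the methods and products match, check the shear at the tissue. Weighing confirms flow, but shear varies with the inverse square of gap height, so a different gasket or mounting could matter. Measure the gap with an artery in place and try a few higher flows.

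Next comes the water, which presumably changed even though your stocks didn't. Make saline with bought ultrapure water, and check pH and temperature in the chamber. Test flow before acetylcholine each time to avoid desensitisation.

If nothing helps, run an artery from a rat housed and killed elsewhere, ideally at your old institute, to separate the animals from the laboratory.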